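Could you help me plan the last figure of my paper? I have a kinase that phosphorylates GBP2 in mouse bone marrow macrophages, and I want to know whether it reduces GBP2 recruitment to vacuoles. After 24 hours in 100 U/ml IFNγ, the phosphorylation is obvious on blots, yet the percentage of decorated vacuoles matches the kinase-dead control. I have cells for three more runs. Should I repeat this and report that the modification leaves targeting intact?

That report could mistake a hidden effect for an absent one. Strong stimulation may provide enough GBP2 to coat vacuoles despite phosphorylation, and percentages overlook partial losses.

Pilot 0, 0.1, 0.3, 1, 3, 30 and 100 U/ml in controls, since the right window for GBP2 is uncertain. Spend your remaining runs on the lowest reliably measurable dose, one further up the slope, and 100. Identify vacuoles with an independent marker and compare background-corrected GBP2 intensities, holding exposure constant and unsaturated. Activity-dependent dimming that shrinks as IFNγ rises would indicate masking.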